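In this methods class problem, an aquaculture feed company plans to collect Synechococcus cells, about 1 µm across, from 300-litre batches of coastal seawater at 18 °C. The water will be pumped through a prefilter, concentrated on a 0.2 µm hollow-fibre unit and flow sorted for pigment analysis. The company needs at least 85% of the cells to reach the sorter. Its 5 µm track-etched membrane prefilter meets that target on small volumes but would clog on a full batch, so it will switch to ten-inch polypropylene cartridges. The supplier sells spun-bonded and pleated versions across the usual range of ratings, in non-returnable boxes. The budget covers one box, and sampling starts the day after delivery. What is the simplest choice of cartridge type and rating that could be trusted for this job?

It is tempting to order 5 µm again, since our cells are five times smaller than that. But a track-etched membrane is a thin sheet with uniform holes, whereas a polypropylene cartridge is a fibre mat whose rating describes what it stops, with no promise about what it passes.

A spun-bonded wall is roughly 15 mm thick, or 15,000 cell diameters, giving many chances for interception. Pleated media are much thinner and spread the flow over more area, but fine grades are still fibrous and could catch cells, especially as debris builds up. An absolute rating wouldn't guarantee passage either.

How much can we lose? If we assume 90% recovery from the hollow-fibre unit, the prefilter must pass 0.85/0.90, or about 94%. Even with perfect downstream recovery, we can lose only 15%. We can't show that either 5 µm cartridge meets that, and we have no chance to reorder.

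So we should ask whether we need a fine cut at all. The sorter distinguishes Synechococcus by scatter and phycoerythrin fluorescence, so larger algae needn't be removed beforehand. The prefilter mainly protects the hardware. Assuming fibre bores of 500 µm, particles of 50 µm are a tenth of that width, and would still pass bores several times narrower. The sorter nozzle, typically 70 to 100 µm, is tighter, but we can protect it after concentration, when the volume is small. Going coarse admits more grazers and debris, but that is manageable in a promptly processed batch, whereas cells trapped in a cartridge are gone.

We should buy pleated polypropylene at a nominal 50 µm. We can be fairly confident that it will pass nearly all free cells, though less sure of 85% overall, which also depends on the concentrator. We should pass the concentrate through a 35 µm strainer before sorting, and count cells before and after each stage of the first batch.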